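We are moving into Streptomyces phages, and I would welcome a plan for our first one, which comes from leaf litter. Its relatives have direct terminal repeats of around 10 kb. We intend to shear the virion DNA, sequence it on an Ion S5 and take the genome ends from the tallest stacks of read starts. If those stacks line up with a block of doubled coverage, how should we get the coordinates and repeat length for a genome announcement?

Use the stacks to position primers, and take the final coordinates from run-off Sanger sequencing. In Bacillus phages with long terminal repeats, prepared with Ion Xpress Plus and read on the PGM, a dominant peak matching the coverage step can sit about 75 bp inside the true end, shortening the calculated repeat. Whether this extends to your host and preparation is unsettled, so assume neither exact ends nor a fixed correction.

1. Confirm that reads bridge the contig ends, then match the borders of the doubled coverage to the strongest 5′ and 3′ read edges.
2. Place an outward-facing primer inside the repeat, 150–250 bp from each candidate.
3. Sequence directly from unsheared virion DNA, which bypasses the library.
4. Expect the signal to roughly halve where Taq runs off and adds an untemplated A. The base before that A is the terminus. If neither sign appears, walk outward with another primer.

Set aside DNA for both reactions before shearing, and announce the repeat length calculated from the two Sanger-confirmed ends.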